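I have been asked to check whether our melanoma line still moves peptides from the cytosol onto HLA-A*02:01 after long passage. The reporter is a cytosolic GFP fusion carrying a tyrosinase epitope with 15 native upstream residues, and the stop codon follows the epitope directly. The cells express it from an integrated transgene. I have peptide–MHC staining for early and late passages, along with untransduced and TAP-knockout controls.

That stop codon would worry me if I were adding purified fusion to the medium to measure delivery. An epitope with a finished C-terminus can load surface MHC-I from outside, and it then needs a native downstream tail to report cytosolic entry. Here, though, the cells make the protein in their own cytosol, so there is no entry step to misread. I will keep the reporter, gate on live cells with matched GFP, subtract the untransduced background, and compare passages, using the knockout as my reference for lost transport.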